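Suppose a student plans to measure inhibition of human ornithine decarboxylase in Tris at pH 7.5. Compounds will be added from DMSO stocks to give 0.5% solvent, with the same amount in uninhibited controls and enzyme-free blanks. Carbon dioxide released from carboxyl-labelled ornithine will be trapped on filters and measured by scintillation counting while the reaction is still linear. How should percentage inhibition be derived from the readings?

The measured quantity here is trapped radioactive CO2, so detection involves no host and no dye. That matters because, when this enzyme is followed by displacement of DSMI from cucurbit[6]uril, 0.5% DMSO dims the reporter and erases most of the window. Matched controls cannot repair that loss, and aqueous stocks or dilution before detection are needed. Counting CO2 escapes this interference, so the ordinary derivation holds.

Let B be the background count, v the reaction rate, t the incubation time, and k the counts recorded per unit of product. During the linear phase, a reading is C = B + kvt.

The enzyme-free blank gives B. The vehicle control gives C₀ = B + kv₀t, and an inhibitor tube gives Cᵢ = B + kvᵢt. Subtracting the blank and dividing cancels k and t, leaving vᵢ/v₀ = (Cᵢ − B)/(C₀ − B). Any effect of DMSO on the enzyme itself is already included in v₀.

Keep the planned 0.5% DMSO and matched controls, and report inhibition as 100 × [1 − (Cᵢ − B)/(C₀ − B)].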